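Complex I inhibitors are used to shut down respiration in cultured cells. A dose that does this in human cancer cells can leave mouse melanoma cells still respiring, possibly because the drug's binding site differs. The shortfall is large for some inhibitors and slight for others.

Antifungal peptide doses raise a similar difficulty. Multiplying every dose by one factor, to allow for the salt in growth medium, can halt a yeast culture that was meant only to slow. Some peptides keep their potency, probably in part because they tolerate salt. Both calculations assume that a new case behaves like an old one.

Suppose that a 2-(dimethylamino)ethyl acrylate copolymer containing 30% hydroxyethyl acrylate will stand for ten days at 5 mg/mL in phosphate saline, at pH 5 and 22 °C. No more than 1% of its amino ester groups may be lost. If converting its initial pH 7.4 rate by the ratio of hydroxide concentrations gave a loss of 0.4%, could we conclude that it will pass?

The conversion was established on one class of compound and is being applied to another, so it will make the newcomer resemble the original. Simple esters correspond to the human cells, and the polymer to the mouse cells. Its esters lie among amino groups, where bulk pH probably misrepresents their surroundings. The forecast is too reassuring, and a failing stock would be passed.

This polymer's hydrolysis is not proportional to hydroxide. Moving from pH 7.4 to 5 slows it about 6.5-fold during a fast first day and 22-fold in the slower days that follow, against the predicted 250-fold. Use the initial constant at pH 5, about 0.016 per day. The permitted loss gives a budget of −ln(0.99), or 0.010, which lasts about 15 hours. Prepare the solution on the day of use, and confirm that window by proton NMR.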